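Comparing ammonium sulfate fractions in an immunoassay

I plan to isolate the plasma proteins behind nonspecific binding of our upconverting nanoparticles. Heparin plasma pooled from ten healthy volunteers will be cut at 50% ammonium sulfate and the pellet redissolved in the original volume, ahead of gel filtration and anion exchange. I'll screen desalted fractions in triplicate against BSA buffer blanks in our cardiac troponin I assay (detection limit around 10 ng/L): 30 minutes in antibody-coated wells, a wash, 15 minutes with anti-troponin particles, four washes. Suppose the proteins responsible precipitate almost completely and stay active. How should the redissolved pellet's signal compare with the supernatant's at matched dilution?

The redissolved pellet should give much the stronger signal, roughly that of the starting plasma at the same dilution, while the supernatant should read near the BSA blank. The responsible proteins have moved into the pellet, remain active and are restored to their original concentration.

Could the donors' own troponin I be supplying that signal? Healthy plasma typically contains only a few ng/L, below your detection limit of about 10 ng/L. Even if all of it precipitated, redissolving in the original volume would not concentrate it, and desalting would tend to dilute it. A clear pellet signal therefore represents nonspecific binding, and that is the fraction to take on to gel filtration.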